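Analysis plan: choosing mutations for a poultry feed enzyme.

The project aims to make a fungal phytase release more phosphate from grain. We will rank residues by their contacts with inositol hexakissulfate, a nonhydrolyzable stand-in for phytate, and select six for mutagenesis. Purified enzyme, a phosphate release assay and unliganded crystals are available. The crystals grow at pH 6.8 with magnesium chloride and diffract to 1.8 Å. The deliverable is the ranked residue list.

Ranking requires a well-occupied site. Adding ligand to the growth drop may yield only water and ions, making any modeled contacts fictitious, because a charged mimic can bind roughly a hundred times more weakly 2.5 pH units away, even where phytate still binds.

Stage one will set the soaking pH. We will determine Km and IC50 between pH 6.8 and 2.5, using one phytate concentration for all inhibition curves. Assuming competition, we will calculate Ki = IC50/(1 + [S]/Km) and take [L]/([L] + Ki) as a ceiling on occupancy at ligand concentration [L].

Stage two will move existing crystals to the tolerated pH with the strongest inhibition. Soaks will start at 10–25 minutes in fresh precipitant with 0.6 M buffer and ligand close to saturation. Cryoprotection will preserve that pH, buffer and ligand level.

Stage three will rank contacts only after omit maps show the entire ligand, oriented by its axial sulfate. Empty sites return us to stage one.

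Support for this approach is narrow, and salts may also matter, so we will try soaks with and without magnesium chloride.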